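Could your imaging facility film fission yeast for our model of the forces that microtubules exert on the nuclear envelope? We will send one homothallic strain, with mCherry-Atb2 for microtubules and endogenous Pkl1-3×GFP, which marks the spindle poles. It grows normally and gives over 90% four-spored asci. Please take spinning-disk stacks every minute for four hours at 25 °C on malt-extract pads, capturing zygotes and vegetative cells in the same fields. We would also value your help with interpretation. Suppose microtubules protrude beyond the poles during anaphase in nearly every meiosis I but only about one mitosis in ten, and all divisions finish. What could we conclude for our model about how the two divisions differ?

Filming both divisions in the same fields gives them the same temperature, pad and illumination, so those are unlikely to explain such a large contrast. One-minute stacks should catch sustained anaphase protrusions, and the filming is feasible. A longer meiotic anaphase offers more chances to see one, but would have to be far longer to turn one in ten into nearly all.

Both cell types also carry the same labels, which seems to cancel any labelling effect. But consider what your pole marker does. Pkl1 is a kinesin-14 that helps anchor microtubule minus ends at the spindle poles. When that anchoring weakens, sliding forces can push microtubules past the poles and into the envelope. You have put three GFPs on a protein whose partial failure could produce exactly what you are scoring.

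A shared tag cancels only if both divisions tolerate it equally. Meiosis I has different chromosome attachments and remodelled poles, and may have less anchoring capacity to spare. Mildly impaired Pkl1 could therefore suffice in most mitoses and fail in most meioses. The occasional mitotic protrusion would fit that explanation, without proving it.

Do normal growth and four-spored asci clear the tag? They argue against gross damage, but all your divisions finish even with protrusions, so those measures could easily miss this defect. The tubulin label concerns me less, because at modest expression it has no comparably direct link to anchoring. For your force model, location also matters, since a cytoplasmic astral microtubule can extend beyond a pole without pushing the envelope from inside.

I would conclude only that protrusions are more frequent in meiosis I in this tagged strain, and would not yet model that as a normal difference in force. Send one companion strain with untagged Pkl1, the same mCherry-Atb2 and a nuclear envelope marker, to be filmed under identical conditions. If the contrast persists and the protrusions deform the envelope, it belongs in your model. Tag interference is a risk I have reasoned out and may prove absent, but I am confident that the single strain cannot distinguish it from a natural feature of meiosis.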